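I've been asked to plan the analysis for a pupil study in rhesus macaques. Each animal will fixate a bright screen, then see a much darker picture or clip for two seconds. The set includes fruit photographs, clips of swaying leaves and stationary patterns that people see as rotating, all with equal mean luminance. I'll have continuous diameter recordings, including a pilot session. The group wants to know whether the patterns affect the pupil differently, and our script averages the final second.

That script worries me. In people viewing such displays, the categories separate about a third to half a second after onset. Pupils go on widening to photographs and clips, but briefly narrow to illusions. If macaques do likewise, we'd mostly score the recovery and call it dilation. Averaging both seconds would also conceal the narrowing.

For monkeys this is only a risk, so I'll plot the pilot traces from onset and choose windows there. For each trial, I'll subtract the mean diameter over the last 500 ms of fixation, then calculate a whole-presentation mean, a late mean and the slope of an early straight-line fit. The human window of 400 to 650 ms is my starting guess. A negative slope means constriction.

Even in people, nobody knows whether the dip comes from seeing motion or from contrast and fine detail. I'll request interleaved patterns reordered to cancel the illusion, matched for luminance, contrast and spatial frequency. An equal dip would implicate image properties. I'll fix all three scores before the main sessions and report them without claiming that the monkeys see rotation.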